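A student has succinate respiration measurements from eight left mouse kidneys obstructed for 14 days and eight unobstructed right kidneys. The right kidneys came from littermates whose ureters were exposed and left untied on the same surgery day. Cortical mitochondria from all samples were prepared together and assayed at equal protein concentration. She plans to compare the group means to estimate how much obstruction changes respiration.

**1. When does an unobstructed kidney make a misleading reference?**

It can mislead when it comes from an animal whose other ureter is blocked. That kidney handles extra filtration and is exposed to circulating signals from the injury. After 14 days its mitochondria may be impaired too, so similar readings on the two sides can conceal damage to both.

**2. Does that concern apply to these right kidneys?**

It does not, because they came from littermates with neither ureter tied. Those mice had no obstructed kidney to compensate for or receive signals from. They are time-matched, sham-operated controls, and their samples were handled alongside the others. Her planned comparison already measures the effect she wants.

**3. How should she analyze the measurements?**

She should go ahead and subtract the control mean from the obstructed mean, reporting a 95% confidence interval. Each kidney came from a different mouse, so an ordinary two-group analysis is suitable, with litter as a block if several litters contributed. She can interpret the difference as the effect of obstruction on succinate respiration at day 14.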